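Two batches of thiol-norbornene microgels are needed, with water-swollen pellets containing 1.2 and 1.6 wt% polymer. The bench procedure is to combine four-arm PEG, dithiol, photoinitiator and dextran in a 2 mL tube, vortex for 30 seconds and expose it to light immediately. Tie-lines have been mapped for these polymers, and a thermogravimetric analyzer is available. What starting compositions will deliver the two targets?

Calibrate pellet content against overall PEG concentration, P, and solve that line for each target.

To see why, consider moving along one tie-line. At equilibrium, only the amounts of the phases change, so the endpoint predicts identical droplets throughout. Vigorous mixing, however, seems to partly merge the compositions, and rapid gelation traps something closer to P. Washing and swelling then dilute the network. Over a narrow range, the pellet fraction can be approximated as w = a + bP, which gives:

P = (target w − a)/b.

Find a and b using 2.2, 3.7 and 5.3% PEG. This wide spacing is necessary because doubling P less than doubles w. Select dextran within about 22–39%, well inside the two-phase region, so that its phase predominates. Wash, swell and pack all pellets alike, and calculate w as mass lost at 350–425 °C over wet mass.

Always cure promptly, because long delays raise w and can eventually leave almost no pellet. Reaching a target w does not fix stiffness, which also reflects phase volume ratio.

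The mixing explanation is inferred from limited evidence. Verify that equal P on two tie-lines gives similar pellets.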